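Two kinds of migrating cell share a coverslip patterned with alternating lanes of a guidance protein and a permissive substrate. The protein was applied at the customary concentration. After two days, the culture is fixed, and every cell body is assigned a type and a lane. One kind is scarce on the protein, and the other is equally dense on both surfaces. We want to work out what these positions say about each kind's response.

Begin with traffic across the borders. At steady state, k_in × D_off = k_out × D_on, where D is cells per unit area and each k describes how readily cells enter or leave the protein lanes. Preference is therefore

P = D_on/(D_on + D_off) = k_in/(k_in + k_out).

Turning away lowers k_in, pushing P below 0.5. Stopping lowers k_out, pushing P above it. Nothing requires these changes to begin at the same concentration. A dose can turn one cell type while barely slowing another, so P near 0.5 fits both indifference and an insufficient stop signal.

To separate them, run the customary dose beside one at least fivefold higher, and calculate P for each type. With EphB1-Fc, that means 10 and 50 µg/mL, clustered with 30 and 80 µg/mL antibody respectively. Fc-only controls matched in molarity and antibody should remain near 0.5.

The algebra does not supply the factor of five, which has limited support and needs checking by titration. Attraction and adhesion can also raise P, so confirm arrest by tracking live cells.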